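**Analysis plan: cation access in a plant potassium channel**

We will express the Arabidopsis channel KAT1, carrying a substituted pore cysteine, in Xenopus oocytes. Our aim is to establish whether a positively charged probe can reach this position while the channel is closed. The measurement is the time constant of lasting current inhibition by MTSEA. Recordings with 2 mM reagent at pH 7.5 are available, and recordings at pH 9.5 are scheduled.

The pH comparison alone will not decide the question. Millimolar MTSEA can nearly saturate modification, possibly because a slow rearrangement limits exposure of the thiol. A charged probe could thus become tenfold scarcer yet react about half as fast, and increased thiol ionization might add little. We will therefore also record with 0.1 mM reagent at each pH.

Time constants will come from currents measured after washout and corrected for rundown. Charged concentration will equal total MTSEA divided by 1 + 10^(pH − 8.5), using the pH of the finished solution. Neutral concentration will be obtained by subtraction.

The primary analysis will fit τ = τmin + (τmin × K)/C for each species, estimating the intercept freely. We will favor a species if all conditions share one increasing line against 1/C and fall in the predicted order. Should neither qualify, we will examine pH-dependent gating, hydrolysis and cysteine ionization.

Saturation is not established for this site, so an intercept near zero will lead us to report a conventional bimolecular constant.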